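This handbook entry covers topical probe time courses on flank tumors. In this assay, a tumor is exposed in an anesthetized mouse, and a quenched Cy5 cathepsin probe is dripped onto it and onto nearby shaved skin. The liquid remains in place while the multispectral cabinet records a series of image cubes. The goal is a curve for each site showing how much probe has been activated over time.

1. Give intact probe its own reference, recorded on skin immediately after application. It still fluoresces, and its spectrum can differ from that of activated probe. Without this reference, most of its light counts as activation and tumor contrast falls. Never sample it on tumor, which can activate probe within a minute. Compare it with probe in a tube, but use the tissue measurement.

2. Prepare for that moment by imaging each mouse before dosing. This cube supplies its autofluorescence and the bare stage spectrum. Use identical settings throughout, such as 630 to 850 nm in 10 nm steps.

3. Record activated probe over tumor at maximum activation, usually near 30 minutes. A purified enzyme reaction may miss binding and tissue optics.

4. Subtract the matching autofluorescence from both probe references, so that each describes probe alone.

5. Unmix every cube with this fixed library, allowing no negative weights: I(λ,t) = a(t)·Activated(λ) + u(t)·Intact(λ) + b(t)·Tissue(λ) + s(t)·Stage(λ). The intact weight can then follow pooling, drainage and consumption, which first-frame subtraction cannot do.

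6. Total a(t) over each treated region, subtract the pre-probe total, and plot against time. Divide by treated area, which tends to reduce variation between mice, and by volume if doses differed.

7. Verify the separation. Peak-normalized probe spectra must differ more than replicates do. Skin should occupy the intact channel while activated signal rises in tumor.

8. Include an inhibitor control, since solvent and concentration also shift spectra. With a covalent probe, expect a hundredfold excess to remove most, but not all, of the signal.

9. Analyze rinsed specimens separately, because washing can remove half the signal or more.

10. Repeat the fit without Intact to gauge its effect, as the shift may not hold for every probe and the accuracy gain is unknown. If the spectra are indistinguishable or their weights trade off erratically, use one dye spectrum, baseline subtraction and the inhibitor control.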